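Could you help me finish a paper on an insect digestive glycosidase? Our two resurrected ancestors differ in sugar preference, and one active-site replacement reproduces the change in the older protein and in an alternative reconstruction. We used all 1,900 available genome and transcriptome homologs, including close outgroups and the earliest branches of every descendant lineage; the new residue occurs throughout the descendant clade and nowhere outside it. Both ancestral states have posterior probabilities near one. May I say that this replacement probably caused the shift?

Yes, you may. An attribution like this becomes doubtful when a handful of descendants stand in for large lineages. Separate, later gains of a powerful residue can then be reconstructed as one old change, and the mutant still passes its assay. The warning sign is a residue carried by separate nested clades but missing from their early-branching relatives.

Your alignment already includes those relatives, and they carry the residue, while the close outgroups lack it. Dense sampling therefore supports a single origin on your branch, and you can proceed to the usual write-up.

1. Show the tree with the site's states and the posterior probabilities at both nodes, since these establish when the change happened.
2. Present the kinetics of both ancestors and the mutant, with uncertainties, and state how much of the shift the replacement explains.
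3. Include the alternative reconstruction to show that the effect holds in another plausible background.
4. Conclude that the replacement occurred on this branch and was a likely historical cause of the new sugar preference.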